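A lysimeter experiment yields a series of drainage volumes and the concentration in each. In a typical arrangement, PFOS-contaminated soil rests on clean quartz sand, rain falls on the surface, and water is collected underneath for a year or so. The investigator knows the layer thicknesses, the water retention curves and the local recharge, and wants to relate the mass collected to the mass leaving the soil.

The natural first move is to sum concentration times volume and call that the soil's release, since quartz sorbs little. But conservation of mass says that release equals collection plus whatever accumulates in the sand, so we must derive that storage.

First, estimate the sand's operating water content θ from its retention curve, the flow rate and the outlet condition. At concentration C, its water holds θC per unit bed volume.

Second, draining creates air-water interfaces, where PFOS accumulates. Equating the work of drainage with the surface energy created gives their area per volume, A = (ρg/γ)∫h dθ. Here ρ is water density, g is gravity, γ is surface tension, and suction head h is integrated from θ to saturation. These interfaces hold KAC, where the partition coefficient K is about 0.15 cm for PFOS below about 1 mg/L.

Third, a bed of thickness L stores LC(θ + KA) per unit area, while a drainage depth D delivers DC. Equating them gives the drainage needed for breakthrough:

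D = L(θ + KA).

For drained coarse sand, take θ ≈ 0.07 and A ≈ 43 cm⁻¹. Each centimetre then requires about 65 mm, so just 5 cm can hide a year's leaching. The supporting evidence is thin and the error could be severalfold, so also try K from 0.03 to 0.6 cm. The delay is much smaller for PFOA, with K near 0.007 cm, or for nearly saturated sand.

Fourth, keep D below roughly a tenth of expected drainage. For short studies, that suggests fine stainless mesh over a perforated plate, although this design is untested. Otherwise, use minimal coarse gravel, or model the retention and run longer.

Finally, check the prediction against a conservative tracer under realistic unsaturated flow, because flooding removes the interfaces. Avoid saturated packing, which may produce a misleading early peak. At dismantling, extract the bed with its pore water and balance that mass with soil and leachate.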